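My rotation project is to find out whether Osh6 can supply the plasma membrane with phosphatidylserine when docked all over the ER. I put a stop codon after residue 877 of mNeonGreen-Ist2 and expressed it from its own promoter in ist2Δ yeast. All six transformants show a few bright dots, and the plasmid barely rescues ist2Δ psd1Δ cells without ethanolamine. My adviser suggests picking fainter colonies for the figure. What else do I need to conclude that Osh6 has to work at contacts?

You need a construct that actually puts Osh6 on the general ER. Those dots suggest aggregation, so poor growth may only reflect lost Ist2 function. Its long disordered tail seems to require anchoring at both ends, and fainter colonies are unlikely to solve that.

First add a prenylation anchor to your truncation. Restored peripheral patches overlapping a tricalbin would implicate the loose end, although this control returns Osh6 to contacts.

For relocation, fuse Ist2 residues 704–761 to the cytosolic face of a reliable ER resident. Leave 23 to 40 residues between membrane and binding region, because Osh6 is recruited poorly close to the ER. This is an untested idea, so build several versions.

Image them in ist2Δ cells with an ER marker, alongside full-length Ist2. Keep those with a nuclear ring and no recurring stray dots. Verify Osh6 recruitment against a binding-site mutant, then repeat the growth test and follow a phosphatidylserine reporter.

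Not every lab sees the same behavior, and dots do not prove aggregation, so check these controls yourself.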